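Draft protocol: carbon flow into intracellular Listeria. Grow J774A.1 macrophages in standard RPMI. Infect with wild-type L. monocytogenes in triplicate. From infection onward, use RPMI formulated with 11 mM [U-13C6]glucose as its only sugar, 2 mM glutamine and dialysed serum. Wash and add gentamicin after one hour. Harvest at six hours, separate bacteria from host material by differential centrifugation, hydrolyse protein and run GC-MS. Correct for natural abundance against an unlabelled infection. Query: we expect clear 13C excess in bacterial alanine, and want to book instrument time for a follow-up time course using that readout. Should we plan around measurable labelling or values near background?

I start with the route from medium glucose to bacterial alanine. Cytosolic Listeria relies largely on host glycerol and related three-carbon compounds, along with hexose phosphate, so limited use of free glucose might seem a problem. But J774A.1 cells are highly glycolytic and should label those glycolytic products quickly. Alanine is one transamination from pyruvate, and whether the bacteria make it or import it from the host, it should carry label.

Could dilution hide that? Standard RPMI contains no alanine or pyruvate, the serum is dialysed, and all the supplied glucose is labelled. Glutamine, host stores and protein turnover will contribute unlabelled carbon, but are unlikely to overwhelm glycolysis. The inoculum brings old protein, although several doublings in six hours should make most of the harvested bacterial protein new. Gentamicin added after washing limits extracellular growth and should largely spare cytosolic bacteria over this interval at usual concentrations.

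The unlabelled infection is a fair reference for natural abundance, since isotope is the only relevant difference. It cannot show that the pellet's alanine is bacterial, however, and host protein will also acquire label. Because the macrophages renew a much smaller share of their protein in six hours, carryover would more probably lower the apparent enrichment than create it. Processing labelled, uninfected cells through the same centrifugation would give a useful estimate of that contribution.

I would plan around clearly measurable labelling, with a prominent M+3 signal in fragments retaining all three alanine carbons, and book the instrument time. I am confident about detection at six hours, though less so about the exact enrichment, and I expect smaller signals at the earliest time points.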